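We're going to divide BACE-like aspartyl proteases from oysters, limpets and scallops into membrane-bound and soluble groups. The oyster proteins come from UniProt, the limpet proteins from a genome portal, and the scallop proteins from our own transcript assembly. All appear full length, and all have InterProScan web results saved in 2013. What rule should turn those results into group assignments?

The rule follows from the ways in which a result can come to show no anchor.

First, the predictor may have examined the protein and found none. Second, the protein may have a terminal helix that went unreported. Work with BACE proteases has taught users to expect this from the 2013 web service for sequences identical to a UniProt entry. Both routes leave the same blank, so a blank alone cannot define the soluble group.

The second route requires exact identity. It is therefore open to every oyster protein here, and to any limpet or scallop protein that happens to match an entry residue for residue. Taking all blanks literally could make oysters seem to have lost anchors that other mollusks kept.

Direct prediction finds the omitted segments, so it separates the two routes. It follows that we should run TMHMM and SignalP ourselves on every apparent negative that might match UniProt.

Position then settles the assignment, since an N-terminal helix may be only a signal peptide. Place proteins with a C-terminal helix past the protease domain in the membrane-bound group, and call the retested proteins with no anchor predicted soluble.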